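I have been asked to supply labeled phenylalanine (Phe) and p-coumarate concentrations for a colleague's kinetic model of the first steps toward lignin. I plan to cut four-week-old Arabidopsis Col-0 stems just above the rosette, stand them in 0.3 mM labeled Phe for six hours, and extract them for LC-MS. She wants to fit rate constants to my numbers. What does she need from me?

A whole-stem extract would have her fitting constants to an average of very different labeling states. After this feed, both labeled compounds are roughly twenty to thirty times more concentrated in the bottom 2 cm than above, although the unlabeled pools are similar. Any flux she derives must also be described as that of a fed cut end, since it may not represent an intact plant. I will harvest the bottom 2 cm alone, rinse three times, pool ten segments per sample, and give her those concentrations.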